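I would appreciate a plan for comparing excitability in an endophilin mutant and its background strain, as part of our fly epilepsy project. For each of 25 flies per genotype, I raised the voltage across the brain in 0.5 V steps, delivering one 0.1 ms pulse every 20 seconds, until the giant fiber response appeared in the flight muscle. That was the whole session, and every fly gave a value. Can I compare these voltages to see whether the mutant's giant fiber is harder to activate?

Yes, you can compare those thresholds directly.

Stepping up the voltage becomes a concern when each step is a high-frequency train meant to provoke a seizure. Unsuccessful trains may then protect the fly against later ones, more in some genotypes than others, so an animal that never seizes need not have a high threshold. That situation calls for separate flies started at a higher voltage.

Your steps were single pulses, widely spaced, and your endpoint was the ordinary evoked response. The flies received no trains to produce that protection, so keep your protocol.

1. Confirm from the latencies that you scored the same type of response in every fly.
2. Plot one threshold per animal, and check that age, sex and electrode placement were comparable between genotypes.
3. Use Welch's t test, or a Mann-Whitney test if the values are strongly skewed.
4. Report the difference in volts with its confidence interval.

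Describe the result as a giant fiber activation threshold, since seizure susceptibility is a separate measurement.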